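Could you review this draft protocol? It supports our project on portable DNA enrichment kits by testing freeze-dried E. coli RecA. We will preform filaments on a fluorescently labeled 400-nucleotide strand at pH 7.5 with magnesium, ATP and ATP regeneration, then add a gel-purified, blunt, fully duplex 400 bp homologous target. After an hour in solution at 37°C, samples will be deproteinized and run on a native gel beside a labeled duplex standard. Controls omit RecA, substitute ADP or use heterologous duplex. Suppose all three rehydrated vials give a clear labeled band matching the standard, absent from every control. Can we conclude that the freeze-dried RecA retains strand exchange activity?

Strand exchange would pair the labeled strand with its complement in the target and displace the unlabeled strand of the same sequence. The expected product is a labeled 400 bp duplex, which is what the standard marks. RecA can exchange strands over this length with a blunt target, and magnesium, ATP and regeneration support active filaments for the incubation. The question is whether another route could produce the same band.

A complex held together by RecA could shift the label, but the samples are deproteinized. A three-stranded joint molecule would be larger than the duplex and should migrate differently. Folding or aggregation of the labeled strand would not explain a band that requires a homologous partner.

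Simple annealing is the most serious alternative, since RecA can also promote pairing between complementary single strands. That route needs a free complement, however, and the target is gel-purified and fully duplex. A 400 bp duplex will not melt appreciably at 37°C in magnesium, and the control without RecA tests for spontaneous exchange or annealing during incubation and workup.

A nuclease in the protein preparation might expose the complement by digesting the target. Ordinary exonucleases do not need ATP, so they should also generate product in the ADP control. An ATP-dependent contaminant such as RecBCD would escape that control, but it would tend to degrade both strands and give fragments or a smear. It is a poor explanation for a clear, full-length product from a purified RecA preparation.

The band thus depends on RecA, ATP and homology, has the mobility of the completed product, and appears with all three vials. The remaining risk of an artifact is small, and the protocol can go ahead as written. That result would justify concluding that the freeze-dried RecA retains strand exchange activity under these conditions.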